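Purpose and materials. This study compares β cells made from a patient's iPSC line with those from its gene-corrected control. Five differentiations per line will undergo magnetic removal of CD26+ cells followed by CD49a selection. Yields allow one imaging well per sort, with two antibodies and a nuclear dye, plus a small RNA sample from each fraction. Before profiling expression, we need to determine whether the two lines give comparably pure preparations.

The natural first choice would be to stain for insulin and glucagon and confirm that α cells are gone. Both lines could pass that test while differing in δ cells, which can be selected along with β cells and may reach roughly 15 to 20 percent of the product. Substituting SLC18A1 would leave the same gap. Such carryover has not been found uniformly, so staff should establish its level in each line.

1. Use the imaging well for insulin, somatostatin and DAPI, keeping cells far enough apart to score individually.
2. Assign several hundred cells to four classes: presumptive β (insulin alone), δ (somatostatin alone), polyhormonal (both) and other (neither). Express each as a share of all nuclei.
3. Run INS, GCG and SST qPCR on both bound fractions and the flow-through to see whether SST concentrates with INS.
4. Compare δ shares between lines before interpreting expression, since an imbalance could masquerade as an effect of the mutation, particularly for SST and HHEX.
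5. In follow-up sorts, co-stain the product of any key gene with each hormone before attributing it to β cells.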